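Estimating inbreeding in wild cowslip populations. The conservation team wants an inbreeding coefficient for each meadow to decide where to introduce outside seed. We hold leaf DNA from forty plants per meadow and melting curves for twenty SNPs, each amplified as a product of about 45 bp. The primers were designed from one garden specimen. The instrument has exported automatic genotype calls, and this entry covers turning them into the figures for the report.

1. Inspect each marker for multiple heterozygote shapes, and rerun unusual samples. A primer mismatch on one chromosome, even at the 5' end, can make heterozygotes look homozygous and inflate apparent inbreeding.
2. Sequence about 500 bp with outside primers from unusual heterozygotes, ordinary heterozygotes and apparent homozygotes. Evidence on 5' effects is thin, and complete dropout looks normal, so check directly.
3. Replace markers whose primer sites vary, because their heterozygote counts are unreliable.
4. Only then calculate F = 1 - Ho/He, using observed (Ho) and expected (He) heterozygosity averaged over validated markers.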